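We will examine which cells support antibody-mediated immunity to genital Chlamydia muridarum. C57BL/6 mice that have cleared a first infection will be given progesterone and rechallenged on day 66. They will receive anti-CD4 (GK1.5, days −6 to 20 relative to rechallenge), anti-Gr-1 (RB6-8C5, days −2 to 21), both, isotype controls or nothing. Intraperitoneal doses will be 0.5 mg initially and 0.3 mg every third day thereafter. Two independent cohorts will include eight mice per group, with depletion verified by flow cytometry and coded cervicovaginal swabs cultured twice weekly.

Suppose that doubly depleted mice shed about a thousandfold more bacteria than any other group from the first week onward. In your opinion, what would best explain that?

The single depletions make this pattern interpretable. Mice that have cleared C. muridarum can resist reinfection through either CD4 T cells or antibody. Those given anti-CD4 alone must rely largely on antibody, and they remain protected. Those given anti-Gr-1 alone keep their CD4 response and are also protected. Failure only with both suggests that the antibody route needs Gr-1-positive cells.

Could the treatments instead have reduced the antibody itself? To explain the result, they would have to remove most of its protective activity within about two weeks of the first injection, and do so only in combination. By day 60, however, these mice have an established, class-switched response, sustained by long-lived plasma cells that do not need CD4 help. Any loss of help for a recall response is shared by the anti-CD4 group, which controls the infection. Anti-Gr-1 begins only two days before challenge, and IgG already in circulation has a half-life of roughly a week. Even if that treatment stopped all production, titres would fall only around twofold by the end of the first week, when the thousandfold difference is already present. Loss of antibody is therefore a poor fit for both the speed and the size of the effect.

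The isotype controls account for repeated injection of rat immunoglobulin, flow cytometry confirms depletion, and coded swabs from two cohorts make scoring bias or chance unlikely. RB6-8C5 recognises Ly6G and, more weakly, Ly6C, so the population implicated is mainly neutrophils, with a possible contribution from inflammatory monocytes.

The best explanation is that antibody needs Gr-1-positive effector cells, most likely neutrophils, to protect the genital tract, plausibly through uptake and killing of opsonised bacteria. CD4 T cells provide a parallel defence that masks this requirement until they too are removed.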